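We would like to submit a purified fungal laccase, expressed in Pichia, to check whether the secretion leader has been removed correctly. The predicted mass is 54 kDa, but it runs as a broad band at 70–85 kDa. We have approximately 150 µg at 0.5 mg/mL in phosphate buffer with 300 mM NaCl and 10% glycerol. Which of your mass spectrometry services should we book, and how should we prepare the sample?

Book LC-MS/MS peptide mapping with N-terminal characterization, including deglycosylation. This identifies where the mature protein starts and can reveal mixed ends. The broad 70 to 85 kDa band is typical of Pichia glycosylation, which would make an untreated intact mass very hard to interpret.

Submit about 50 µg (100 µL) frozen in its current buffer, and retain the rest. State the buffer composition, since the salt and glycerol can be removed during digest cleanup. Include a gel image and the full construct sequence with leader and tags. Request PNGase F treatment under denaturing conditions and a semi-specific search, using trypsin plus a second protease chosen to give a suitable N-terminal peptide. The search should cover residual leader, pyroglutamate and, if you used the alpha-factor leader, retained Glu-Ala repeats, which are common. Labeling free amines before digestion helps distinguish the true terminus from digestion products.

Add deglycosylated intact mass if you want approximate proportions of the processed forms. Allow another 20 to 30 µg, desalted and free of detergent, so avoid the SDS and NP-40 supplied in standard PNGase F kits. Remaining O-mannosylation may still complicate the spectrum.

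If mapping is ambiguous, five to ten Edman cycles from a PVDF blot are a good fallback, provided the N-terminus is not blocked.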